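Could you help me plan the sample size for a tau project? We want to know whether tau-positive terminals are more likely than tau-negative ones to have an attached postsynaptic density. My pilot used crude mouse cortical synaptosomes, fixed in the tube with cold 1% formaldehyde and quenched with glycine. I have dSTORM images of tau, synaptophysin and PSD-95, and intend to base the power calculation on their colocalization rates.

Suspended synaptosomes clump in formaldehyde, even with short, cold, quenched fixation, so your rates may include false partners. Repeat the pilot before calculating power.

Fix in PBS with the crosslinker EGS at 2–2.5 mM for 10 minutes, then quench with 50 mM glycine. Give the negatively charged particles an hour to bind polylysine glass, which requires no spinning or surface crosslinking.

Unfixed particles aggregate too, so work promptly and pelleting should be minimal. Residual aggregation is unknown. Mix separately dyed aliquots before processing, and trust colocalization only if two-color particles are rare.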